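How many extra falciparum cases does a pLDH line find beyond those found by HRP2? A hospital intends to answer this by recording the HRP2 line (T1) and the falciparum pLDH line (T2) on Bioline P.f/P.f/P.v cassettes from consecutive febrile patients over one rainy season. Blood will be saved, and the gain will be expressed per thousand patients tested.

Start from what produces T2 alone. Falciparum sometimes does, and on this cassette so do some malariae and ovale infections. Ignoring mixed infections and other false positives, the expected count is

L = Ff + Mm + Oo,

where F, M and O count patients with each species, and f, m and o are their probabilities of showing only T2.

Only Ff represents extra falciparum. Among N patients, the obvious estimate, 1,000L/N, therefore overstates the gain whenever Mm + Oo exceeds zero.

We cannot subtract those terms using outside values, because laboratories obtain different results. Check your lots with roughly ten PCR-defined malariae or ovale monoinfections, unselected by line pattern, and correctly reading falciparum and negative controls. However, zero reactions only bounds the rate near 3/10.

It follows that L must be split directly. Hold these cases as species unknown, give immediate treatment covering falciparum, and perform four-species PCR. If q is the fraction containing falciparum, then

Gain per thousand = 1,000qL/N.

The hospital should type every T2-only sample and report this corrected gain.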